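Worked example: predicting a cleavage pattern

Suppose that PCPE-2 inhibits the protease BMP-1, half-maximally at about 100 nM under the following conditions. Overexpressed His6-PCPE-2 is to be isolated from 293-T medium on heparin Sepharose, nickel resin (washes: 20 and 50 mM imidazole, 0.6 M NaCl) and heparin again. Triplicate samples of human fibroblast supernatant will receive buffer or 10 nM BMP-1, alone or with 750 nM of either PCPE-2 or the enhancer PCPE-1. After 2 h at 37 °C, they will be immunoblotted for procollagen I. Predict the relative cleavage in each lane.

Your fibroblast supernatant supplies procollagen I along with some endogenous protease and PCPE-1, so the buffer lane may already show partial processing. That background is common to all lanes, and the stated half-maximal concentration already applies to these conditions.

One thing to consider is whether the 293-T cells' own PCPE-1 could accompany your PCPE-2 and mask inhibition, since both bind heparin. However, untagged PCPE-1 should be removed on nickel by 50 mM imidazole and 0.6 M salt, and it starts far below the overexpressed protein. Even 1% contamination would add only about 7.5 nM to a sample that already contains PCPE-1. Enhancement depends on roughly stoichiometric binding to procollagen, so such a trace would hardly offset 750 nM inhibitor.

For a simple inhibition curve, the remaining activity is 1/(1 + 750/100), or roughly 12%. Binding to 10 nM enzyme won't appreciably deplete the inhibitor, although band intensities after two hours needn't scale exactly with rate.

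You should therefore see the most cleavage with BMP-1 plus PCPE-1, followed by BMP-1 alone, with BMP-1 plus PCPE-2 much lower and close to buffer. BMP-1 alone will convert pro-α and pC chains into pN and mature α chains, respectively, releasing C-propeptide, with the visible bands depending on your antibody. PCPE-1 will push that further, though only modestly if BMP-1 alone nears completion, while PCPE-2 will leave most of the precursor intact.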